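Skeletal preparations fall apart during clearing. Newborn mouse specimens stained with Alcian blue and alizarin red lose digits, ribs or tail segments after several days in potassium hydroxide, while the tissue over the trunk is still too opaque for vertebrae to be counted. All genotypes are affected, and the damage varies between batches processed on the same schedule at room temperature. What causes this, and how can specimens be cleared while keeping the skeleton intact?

The likeliest cause is overdigestion in potassium hydroxide. It loosens the thin digits, ribs and tail long before it clears the trunk, and its speed varies with room temperature and specimen size. Stop the alkali earlier and let glycerol finish the clearing.

Leftover tissue and poor fixation are the next suspects. Remove all skin, viscera and the fat between the shoulder blades, which hides vertebrae. A 30-second dip in 65°C water makes skinning easier. Fix in 95% ethanol for three to five days, then defat in acetone for one or two before staining.

Use fresh 1% potassium hydroxide at a steady temperature, with one pup per vial, and count any time in alkaline alizarin as digestion. Check every few hours and stop when the ribs show and the limbs are translucent, often within 12 to 24 hours, even though the trunk is cloudy. Refrigerate or drop to 0.2% overnight. Then pass through 20%, 50% and 80% glycerol for several days each, pipetting off solutions so you never lift the skeleton.

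Trial a few spare pups at 12, 24 and 48 hours. Damage only at later times confirms overdigestion, early collapse suggests poor fixation or overstrong alkali, and persistent white patches suggest fat. Stubborn trunks can have longer in 20% glycerol with 0.25% hydroxide. Move already fragile specimens into alkali-free glycerol now and photograph them before further handling.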